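## Short incubations hide the channel

In frog oocytes, wild-type polycystin-2 (PC2) takes about a week to give measurable current. An mRNA dose that works at day 7 gives no detectable current at days 3–5, so the usual short incubation makes a working channel look silent. The cause of the delay is unknown. Wait the week before resorting to a gain-of-function mutant.

That substitute can mislead. Adding polycystin-1 roughly doubles wild-type current and surface expression and reduces outward rectification. With the mutant, expect less inward current, more rectification and unchanged surface expression. This is not a like-for-like comparison, because the mutant is used at a third of the dose. The mutation is the likely reason, but expression load or subunit ratio could contribute.

## Inject and record

Inject 90 ng of wild-type mRNA per oocyte, for example 50 nL at 1.8 µg/µL. Include spares and water-injected controls, and shake continuously for seven days. ND96 with antibiotic at 16–18 °C is a conventional starting point for culture.

Record by two-electrode voltage clamp in buffered 100 mM NaCl without added calcium. Hold at −50 mV and apply 400 ms steps from −100 to +100 mV in 20 mV increments, measuring at the end of each step.

## Identify the current

Anyone attributing a current to PC2 should co-inject some oocytes with a dominant-negative pore mutant at a 1:1 mRNA ratio, which suppresses PC2 current and spares background. Proceed if the current exceeds same-age water controls and is suppressed, and suspect leak or endogenous channels if it resists.

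PC2 current rectifies slightly outward and persists during depolarization, whereas the much smaller background decays. Switching to 100 mM KCl increases inward current and straightens the current–voltage curve.

## How far this holds

This timing holds for shaken Xenopus oocytes, where day-7 current rises with dose over 30–120 ng. The pore mutant is D643K, the gain-of-function mutant is F604P, and the polycystin-1 carries an engineered immunoglobulin kappa signal peptide. Check before relying on these effects with unmodified polycystin-1 or in native membranes.

In HEK cells, polycystin-1 raises expression of both PC2 forms, and wild-type current can remain undetectable. That is not a like-for-like comparison with oocytes, since constructs and expression conditions could matter as well as cell type.

The gain-of-function mutant remains useful when you want a constitutively open channel by day 5. Use 30 ng, because bench experience is that most oocytes given 60 ng die by then.

To study normal PC2 and its regulation by polycystin-1, inject 90 ng of wild-type mRNA and record on day 7.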